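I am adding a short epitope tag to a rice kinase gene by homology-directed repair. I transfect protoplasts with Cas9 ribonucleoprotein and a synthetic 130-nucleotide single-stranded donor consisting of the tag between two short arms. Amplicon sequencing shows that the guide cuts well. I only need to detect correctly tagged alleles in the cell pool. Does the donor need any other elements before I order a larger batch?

Keep the donor as it is. Adding U6, and testing it at both ends, matters for long double-stranded donors delivered by Agrobacterium, where transcription is meant to open the duplex and one placement can fail while the other helps. Your oligonucleotide is already single-stranded, so it has no duplex to open.

Check that the tag is in frame and disrupts the guide site. Transfect alongside a donor-only control, harvest after about two days, and amplify with primers outside the arms. Report precisely tagged reads divided by all aligned reads.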